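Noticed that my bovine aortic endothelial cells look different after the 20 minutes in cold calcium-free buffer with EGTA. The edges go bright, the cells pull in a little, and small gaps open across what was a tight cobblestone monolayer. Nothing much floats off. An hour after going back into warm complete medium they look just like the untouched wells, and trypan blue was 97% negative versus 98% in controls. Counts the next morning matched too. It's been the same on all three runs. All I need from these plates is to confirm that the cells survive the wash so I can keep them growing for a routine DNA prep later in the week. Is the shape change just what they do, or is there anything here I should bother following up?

That's just what they do, and nothing here needs following up. VE-cadherin needs calcium to hold neighboring cells together, so EGTA loosens the junctions, and the cold adds to the retraction. The edges look bright because the cells have rounded slightly. Once calcium and warmth return, they spread and the junctions reseal.

Recovery within an hour, 97% versus 98% viability and matching counts the next morning, consistent over three runs, are ample evidence that they survive. Keep the wash as it is, pipette gently against the wall while they're loosened, and grow them on for your DNA prep.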